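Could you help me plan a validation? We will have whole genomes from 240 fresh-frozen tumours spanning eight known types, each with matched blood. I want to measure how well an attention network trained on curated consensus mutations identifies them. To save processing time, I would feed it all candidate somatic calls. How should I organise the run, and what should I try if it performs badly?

Make fully filtered calls your main input, because using all candidates costs substantial accuracy. Keep the raw files for diagnosis, and don't assume that their errors are evenly spread. With one attention network on one whole-genome pipeline, a single artefact, false thymine-to-guanine calls in guanine repeats, explains about four-fifths of the loss.

1. Lock the weights and score all 240 tumours both raw and fully filtered.
2. If raw accuracy collapses, find the substitution and context most over-represented against the training mutations. Yours may differ from that example.
3. Strip out that class's failed calls, keep all other failures, and rescore.
4. Divide the accuracy regained by the raw-to-filtered gap. If you have regained most of it, ensure those calls are always excluded. If not, test other classes, then fall back on broad filtering.
5. If filtered performance is weak too, inspect surviving artefacts, mutation burden and cohort differences.

Changing architecture is no dependable escape, as count-based networks and random forests also suffer. Report the fully filtered run, which can beat even a successful single removal by around five percentage points.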